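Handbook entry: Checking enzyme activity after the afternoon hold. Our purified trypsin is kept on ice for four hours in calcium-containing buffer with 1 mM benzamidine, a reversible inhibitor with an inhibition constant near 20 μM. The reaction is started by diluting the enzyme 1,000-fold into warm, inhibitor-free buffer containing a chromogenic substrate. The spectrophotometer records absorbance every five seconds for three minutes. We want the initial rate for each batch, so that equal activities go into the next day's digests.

Take the moment of mixing as time zero and fit the initial slope as usual.

Removing an inhibitor is an unreliable starting signal when it means changing the medium over living cells. Viral cDNA synthesis, for example, can remain suppressed after hours in high-dose nevirapine. Retained drug, decay of stalled complexes and cellular responses are all possible contributors there, and recovery has to be measured first. This assay uses purified enzyme diluted by a known factor. There are no cells to hold the drug or respond to it, and benzamidine dissociates faster than you can mix the cuvette.

1. Calculate the remaining inhibitor. Dilution leaves 1 μM, so the relative rate is at least about 1/(1 + 1/20), or 95%. Substrate competes with benzamidine and makes the effect smaller still.
2. Bring the substrate solution to assay temperature. A cuvette that warms during the reading gives a curved trace.
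3. Record a blank without enzyme. This measures spontaneous substrate hydrolysis, which would otherwise count as activity.
4. Add the enzyme, mix and begin recording immediately. Binding readjusts during mixing, so no recovery period is needed.
5. Fit a straight line to the early readings, before about 10% of the substrate is consumed. Later readings may bend as substrate runs down.
6. Subtract the blank slope, then divide by the product's molar absorption coefficient and the path length. This converts absorbance per minute to concentration per minute. Multiply by 1,000 to express activity per volume of stock.
7. Repeat in triplicate and use the mean to set digest volumes. Pipetting such a small amount of enzyme is a likely source of scatter.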